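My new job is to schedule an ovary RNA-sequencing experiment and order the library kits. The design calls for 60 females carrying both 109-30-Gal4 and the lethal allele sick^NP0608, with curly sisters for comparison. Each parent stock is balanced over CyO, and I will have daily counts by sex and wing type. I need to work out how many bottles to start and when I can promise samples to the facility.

The date and the order both depend on those females existing. Ordinary balancer arithmetic gives one third straight wings, half of them female, so 360 adults would supply 60. But 109-30-Gal4 is itself inserted in *sickie* (*sick*), and it fails to complement sick^NP0608. I should expect few or none, and extra bottles are no basis for a schedule.

The insertion may impair *sick*, or the chromosomes may share a lethal elsewhere. The cause is unsettled, but my forecast is the same either way. Here is my order of work.

1. I start with the host gene, which is already known here. If we substitute an unmapped driver, I can use splinkerette PCR: digest genomic DNA with BstYI, ligate adaptors, run two PCR rounds and sequence the product. Matching expression from an independent Gal4 insertion in that gene would support the assignment.

2. I make one small cross of the balanced stocks and tally wings, because the failure has been reported only briefly and survivors remain possible. Under full viability, the chance of no straight wings in n adults is (2/3)^n. I will count enough to make that small.

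3. I examine any survivors for health and fertility, which counts alone can't establish.

4. I ask what the sequencing is meant to show. If it is loss of *sick* function, RNAi restricted with temperature-sensitive Gal80 is workable, with the same driver in the controls.

5. I give any replacement allele its own small cross, since its behavior is an open question. About one third straight wings allows the usual budget. Clearly fewer, if healthy, means budgeting from that fraction. None means another redesign.

I will enter about zero for the requested genotype, hold the kit order and the facility date, and propose the RNAi design.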